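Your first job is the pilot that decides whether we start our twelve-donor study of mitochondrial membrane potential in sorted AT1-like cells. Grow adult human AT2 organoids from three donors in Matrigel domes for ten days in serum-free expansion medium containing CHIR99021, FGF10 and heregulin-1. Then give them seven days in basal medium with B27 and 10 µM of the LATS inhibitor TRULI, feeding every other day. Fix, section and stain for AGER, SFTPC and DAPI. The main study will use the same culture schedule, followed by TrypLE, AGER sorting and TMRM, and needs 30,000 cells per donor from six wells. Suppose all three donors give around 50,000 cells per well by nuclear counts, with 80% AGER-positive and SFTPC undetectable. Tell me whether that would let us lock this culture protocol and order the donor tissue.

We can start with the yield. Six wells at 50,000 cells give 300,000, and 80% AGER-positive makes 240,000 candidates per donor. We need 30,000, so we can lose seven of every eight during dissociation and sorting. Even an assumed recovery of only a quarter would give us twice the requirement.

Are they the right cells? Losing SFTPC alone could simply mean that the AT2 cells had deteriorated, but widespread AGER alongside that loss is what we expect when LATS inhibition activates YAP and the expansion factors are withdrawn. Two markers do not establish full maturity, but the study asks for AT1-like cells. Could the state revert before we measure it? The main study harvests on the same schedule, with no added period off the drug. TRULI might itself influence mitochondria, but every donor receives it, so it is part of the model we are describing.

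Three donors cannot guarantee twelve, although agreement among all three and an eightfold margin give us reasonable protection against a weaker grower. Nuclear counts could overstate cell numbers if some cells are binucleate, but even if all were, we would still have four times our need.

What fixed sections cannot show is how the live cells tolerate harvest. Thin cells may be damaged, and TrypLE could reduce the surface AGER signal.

If harvest failed, could we fix it without changing the culture? We cannot assume so, because the medium shapes how fragile and firmly joined the cells are. Our eightfold margin counts cells that never had to come apart, and damaged survivors could give a TMRM reading that reflects injury. That is enough reason to wait, though it does not predict failure.

Limited experimental evidence from adult alveolar organoids adds something the staining would never tell us. Withdrawing growth factors while inhibiting LATS can give strong markers in compact, vacuolated organoids that are very hard to dissociate unharmed. Adding the inhibitor to complete expansion medium still induces AGER and gives more workable cultures, although they are mixed and the AT1-like cells are largely transitional. Sorted yield and TMRM performance still need testing.

So no, we should not lock the protocol or order yet. For each pilot donor, let's compare six wells on the current schedule with six given 10 µM TRULI in complete expansion medium for the last seven days. We digest in TrypLE, inspecting every four minutes for up to thirty, then sort live AGER-positive singlets. We order once one condition gives every donor at least 30,000 cells with a TMRM signal that collapses with FCCP.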